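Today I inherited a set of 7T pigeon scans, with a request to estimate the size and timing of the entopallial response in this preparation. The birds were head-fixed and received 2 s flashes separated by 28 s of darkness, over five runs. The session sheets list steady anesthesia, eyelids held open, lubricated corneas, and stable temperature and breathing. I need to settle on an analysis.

A trial average represents the visual response only if the light reaches the retina and the animal's state stays comparable across trials. Awake, habituated pigeons can break both conditions by shutting their eyes and nodding off, which is why one would bring them in thirsty and pair each flash with a drink.

My birds were under steady anesthesia with their lids held open. They had no attention to sustain and could not shut out the light. Water would motivate nothing and could be aspirated, so the passive design was right.

I'll do the standard analysis. After masking the eyes and correcting motion, I'll pick responsive entopallial voxels from run one. I'll detrend their signal in the other four runs, convert each trial to percent change from its preceding 2 s, and average. Then I'll fit a difference of two gamma functions convolved with the flash duration, bounding the undershoot because it is usually poorly determined. I'll report amplitude, peak time and width as values under this anesthetic, which is what was requested.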